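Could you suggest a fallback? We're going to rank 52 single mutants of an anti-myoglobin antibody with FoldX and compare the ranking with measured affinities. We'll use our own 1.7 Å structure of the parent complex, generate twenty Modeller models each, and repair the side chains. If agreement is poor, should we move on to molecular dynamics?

People usually blame a distant template, but yours is a well-resolved structure just one residue from each mutant. I'd look instead at the step you never vary, because a bias there recurs in every replicate and passes for reproducibility. Vesicle fusion assays, for instance, can replicate beautifully and then give quite another signal when the two populations trade probes. Your unvaried step is model building, and its shortcomings would read as FoldX's.

Poor agreement would count against the Modeller–FoldX pairing only, so rebuild first. Rosetta can roughly double FoldX's correlation where repair and averaging fall short, though that isn't established across antibodies, and costly simulations may do no better. Make twenty Rosetta models of each mutant and the parent from the same template. Minimize both sets identically, repair, score and average, then confirm any improvement on mutants you left out of the comparison.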